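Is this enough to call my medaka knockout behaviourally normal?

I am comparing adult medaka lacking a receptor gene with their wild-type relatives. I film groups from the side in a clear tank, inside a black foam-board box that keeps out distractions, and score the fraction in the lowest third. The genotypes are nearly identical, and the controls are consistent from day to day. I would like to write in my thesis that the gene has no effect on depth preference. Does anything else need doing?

So far you can only say that bottom occupancy is similar inside your box. In zebrafish, enclosure can erase severe mutant bottom-dwelling, and can bring out surface-dwelling in other mutants. Wild types may barely change, so steady controls cannot tell you that the box is harmless. Test both genotypes in two arrangements.

1. For the exposed arrangement, put the clear tank uncovered on a table in the middle of the room, with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind the tank are reasonable starting points. Do not assume a white-lined box is equivalent.
2. For the enclosed arrangement, block outside views with black sides and a cover, and provide constant overhead light. Keep the tank and water depth the same, and match brightness where possible.
3. Let shoals of ten acclimatise for five minutes, then film from the side for ten. Use fresh shoals or counterbalance the order, and choose shoal numbers from pilot variance.
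4. Average the proportions in the top, middle and bottom thirds for each shoal. Your current score could miss a move to the surface.
5. With shoals as replicates, calculate D = knockout mean − wild-type mean in each arrangement. Test the interaction, D(exposed) − D(enclosed).
6. Report a negative only if the intervals exclude a meaningful effect in both, and name the conditions.

If a difference appears, watch whether depth changes when home tanks are covered or exposed, and add a single-fish novel tank test. Confirm it with an independent allele, and check swimming endurance to exclude weakness. Do not read surface-dwelling as low anxiety, because its meaning is unknown.

The evidence is limited to one zebrafish gene family in one laboratory, and shelter has not been separated from lighting and background. Running both arrangements is how you find out whether it applies to your medaka.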